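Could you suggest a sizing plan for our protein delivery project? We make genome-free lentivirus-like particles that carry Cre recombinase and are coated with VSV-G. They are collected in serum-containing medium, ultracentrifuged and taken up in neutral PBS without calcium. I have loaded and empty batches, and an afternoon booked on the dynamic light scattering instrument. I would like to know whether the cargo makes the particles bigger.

Establish whether you are sizing individual particles first. VSV-G lentiviral vectors can self-aggregate to 400-500 nm when serum is scarce, which would swamp a cargo effect. Your particles may behave similarly, but that needs testing. Dilute each batch to several concentrations and titrate in serum, holding pH below 7.4. A large peak that recedes as serum per particle increases suggests clusters. Verify that the signal then survives 0.2 µm filtration, using particle-free serum controls. Even after dispersal, serum's own peak near 60 nm may hide a small difference between batches.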